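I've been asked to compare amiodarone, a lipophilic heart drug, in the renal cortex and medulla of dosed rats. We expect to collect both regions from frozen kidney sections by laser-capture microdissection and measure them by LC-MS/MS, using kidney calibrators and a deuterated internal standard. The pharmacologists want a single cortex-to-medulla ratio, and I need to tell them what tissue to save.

I can't assume that losses cancel. In irradiated sections of tuberculous rabbit lung, microdissected SQ109 reads roughly tenfold below homogenates in cellular lesions but 2.5-fold below in uninvolved tissue, despite such standards and careful handling. Whether amiodarone in kidney does anything similar is unknown to me, so I'll compare each region with matching homogenates from the same rats.

If they agree, my readings stand. If both drop equally, I'll keep the ratio and correct the concentrations. If they drop unequally, I'll multiply each by its own homogenate-to-microdissection ratio first. I'll ask them to save cortex and medulla separately for homogenizing.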